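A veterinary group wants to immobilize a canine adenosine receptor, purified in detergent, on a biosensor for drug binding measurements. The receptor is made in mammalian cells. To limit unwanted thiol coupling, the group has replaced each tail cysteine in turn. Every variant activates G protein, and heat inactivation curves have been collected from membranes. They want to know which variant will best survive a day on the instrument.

Heat inactivation data arise because receptors lose function at a rate set by both the protein and its surroundings. Background-subtracted activity, A, is proportional to the surviving receptor in a linear assay. Dividing by starting activity cancels the amount loaded, so for simple first-order decay, A(t)/A(0) = exp(−kt).

Each variant has one k in membranes and another in detergent, and nothing requires the two orders to agree. Losing palmitate can leave the first unchanged while greatly increasing the second. Another substitution can do the opposite. A membrane shortlist can therefore exclude the best construct.

It follows that wild type and every variant must be purified into the biosensor detergent with matched ligand and cholesteryl hemisuccinate. Heat near 40 °C, adjusting until wild type decays measurably, chill timed aliquots, and rank by A(t)/A(0).

Because k also reflects the changed side chain, it cannot identify the acylation site. Locate that by tandem mass spectrometry of unreduced digests, seeking 238.23 Da added to cysteine, and favor preserving it. Evidence for reversal is limited, so verify the choice under actual run conditions.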